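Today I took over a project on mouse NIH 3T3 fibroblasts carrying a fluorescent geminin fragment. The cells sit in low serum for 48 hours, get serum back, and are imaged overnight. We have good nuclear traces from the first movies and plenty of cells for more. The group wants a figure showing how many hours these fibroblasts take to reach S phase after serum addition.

I should measure the gap between reporter onset and detectable EdU in these fibroblasts, then add it to the onset times. Reading entry directly from the movies is tempting, but the rise tells me only that APC/C-Cdh1 has switched off. Replication starts at about that moment in cycling cells, whereas starved MCF10A cells need roughly another hour in their first cycle before EdU shows. If ours behave similarly, my whole curve would sit too early. The evidence is narrow and comes from human epithelial cells, so I need our own value.

First I'll fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained rise. This describes a sloping baseline that bends upward at onset, t0. I'll use it for every movie, since a different detector would give a different gap.

Next I'll film released and continuously growing wells side by side. When many cells are entering S phase, I'll add EdU for 10–15 minutes, fix straight away, and match the stained nuclei to their traces.

Then I'll group cells by time from onset to fixation, starting with 20–30 minute bins and aiming for more than 50 cells in each. For each condition, I'll plot median EdU and take d as the time when it climbs above the median of reporter-low G1 cells and remains there.

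The number for the figure is t0 + d − the time of serum addition, using the released wells' d.

Before trusting it, I want d near zero in the growing wells and similar across replicates. I'll also view individual EdU values on a log scale, since medians can conceal early starters and very slow synthesis may go undetected. The legend should describe d as a population estimate. Until it is measured, I'll label our existing plots "time to APC/C-Cdh1 inactivation."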